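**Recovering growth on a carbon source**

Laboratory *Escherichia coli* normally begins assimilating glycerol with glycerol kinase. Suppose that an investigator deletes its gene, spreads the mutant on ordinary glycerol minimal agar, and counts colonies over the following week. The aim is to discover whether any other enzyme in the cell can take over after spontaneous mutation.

The answer can depend on how much glycerol the agar contains. Newly recruited routes are usually inefficient, so a concentration ample for the kinase may leave useful mutants unable to form colonies. Plating more cells does not relieve that shortage.

From the outset, prepare several glycerol concentrations, ranging from the ordinary level to the highest the wild type tolerates. Incubate about 10⁷ washed cells on each for at least eight days. The benefit varies between pathways and must be tested, but empty plates should be blamed on rare mutations only after higher concentrations have been tried.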